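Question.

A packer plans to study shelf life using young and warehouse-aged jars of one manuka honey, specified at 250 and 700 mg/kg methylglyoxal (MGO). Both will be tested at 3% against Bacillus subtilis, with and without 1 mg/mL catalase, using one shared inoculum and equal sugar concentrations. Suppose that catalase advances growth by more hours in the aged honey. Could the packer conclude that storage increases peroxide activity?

Model answer.

Unequal starting cell numbers are the obvious objection, but the shared inoculum excludes them.

The weaker link is that a response to one reagent stands in for one process. If that reagent also touches another process governing the readout, the inference is distorted. Bafilomycin, given to stop digestion in lysosomes, can leave a protein stuck in the Golgi, probably by blocking the same acid pump there, and so disguises its normal destination.

Here the other process is inhibition by MGO, which catalase can partly relieve by an unproven mechanism. Since MGO and peroxide both hold growth back, the error inflates peroxide's contribution. The aged honey has nearly three times the MGO, so its larger rescue need not mean more peroxide activity. The conclusion would be unsupported.

The packer should prepare artificial honeys at 250 and 700 mg/kg MGO and test both at 3%, with and without catalase. Sub-inhibitory manuka mostly extends lag, so growth should be recorded for 24 hours and timed to 10% of the untreated maximum density. From the hours recovered in each real honey, subtract those recovered in its artificial partner. This adjustment is unvalidated and assumes that delays add, so any remaining advantage for the aged jars should be confirmed by measuring peroxide directly in diluted honey.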